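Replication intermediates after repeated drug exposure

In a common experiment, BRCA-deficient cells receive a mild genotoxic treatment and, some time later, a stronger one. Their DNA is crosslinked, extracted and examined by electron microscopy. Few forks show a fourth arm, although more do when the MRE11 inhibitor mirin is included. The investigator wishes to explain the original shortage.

The earlier treatment is the crucial detail, because it can elevate PRIMPOL repriming, which competes with reversal. Mirin suppresses detectable gaps and may divert repriming forks into reversal, so rescue cannot establish degradation. Diversion remains unproven, and two separate measurements are needed. Assay nascent-tract shortening on DNA fibers under identical treatments. Then count reversed forks without mirin in isogenic BRCA-proficient cells, with and without pretreatment. Shortening that mirin prevents supports degradation. Intact tracts, together with more daughter-arm gaps and less reversal in the protected cells, indicate that reversed forks seldom formed.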